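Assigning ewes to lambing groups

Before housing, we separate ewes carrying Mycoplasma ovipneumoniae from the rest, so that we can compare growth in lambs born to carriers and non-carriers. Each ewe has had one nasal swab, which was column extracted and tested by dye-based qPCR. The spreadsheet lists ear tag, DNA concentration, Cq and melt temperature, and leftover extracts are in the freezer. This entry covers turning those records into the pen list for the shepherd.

Sorting on these results could fill the non-carrier pen with carriers and mask any growth difference.

1. Retest every extract neat and at 1:10, because inhibition can erase nasal signals despite column purification. Dilution may reveal severalfold more positives.
2. Accept either well with the correct melt peak, since dilution can also lose weak positives.
3. Compare dilution-only and neat-only counts, because the benefit is not established for every assay.
4. Test nasopharyngeal swabs before assigning non-carriers. They yield more target with less inhibition, whereas even diluted nasal extracts can miss most carriers.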